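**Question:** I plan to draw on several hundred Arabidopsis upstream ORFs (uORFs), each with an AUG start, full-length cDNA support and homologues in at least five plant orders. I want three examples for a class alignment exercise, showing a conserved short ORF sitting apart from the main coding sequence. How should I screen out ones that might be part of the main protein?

**Best answer:** People often worry that predicted leaders aren't really transcribed, but your cDNAs cover that.

The obvious screen rejects on any sign of ambiguity, and screens like that sacrifice real cases that look unusual. With uORFs, rejecting everything fused to the main ORF in distant species loses true regulators, which can be fused in about a quarter of transcripts. A survey would therefore use a calibrated fraction, 0.3 in plants, and test the borderline cases.

That loss matters when you need completeness or draw conclusions about the rejects. You need three clear illustrations, and they are equally valid whatever else gets discarded. Search RefSeq, drop anything with fusions, and take the three survivors that align most clearly.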